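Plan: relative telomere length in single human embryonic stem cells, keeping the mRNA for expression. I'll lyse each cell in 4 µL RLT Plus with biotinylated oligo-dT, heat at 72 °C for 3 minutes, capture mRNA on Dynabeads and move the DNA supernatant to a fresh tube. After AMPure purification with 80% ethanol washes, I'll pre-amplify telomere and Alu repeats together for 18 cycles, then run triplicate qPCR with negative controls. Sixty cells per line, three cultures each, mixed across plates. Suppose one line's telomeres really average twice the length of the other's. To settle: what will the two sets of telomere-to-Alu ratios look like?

If this gave a wrong answer despite clean negatives and tight triplicates, I would look upstream of the qPCR, since those wells all share one separated, pre-amplified sample.

The first candidate is DNA loss during separation and clean-up. Some is inevitable, but losing both targets together leaves their ratio unchanged. A diploid cell has 92 telomeres and roughly two million Alu elements, so random partial loss mostly adds scatter. Selective loss is possible, because heating in guanidinium may expose Alu A-rich tails to the oligo-dT. However, a consistent bias multiplies both lines' ratios by the same factor. To erase your difference, relative recovery would have to differ about twofold between lines, which is unlikely for the same cell type handled together.

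The second candidate is saturation during pre-amplification, which could distort ratios invisibly. Eighteen cycles give at most about 260,000-fold amplification. Assuming roughly 100,000 to a million amplifiable Alu copies, that yields at most a few hundred billion products, against several trillion primer molecules in a typical reaction. The headroom is modest, so slight compression is possible, but flattening of a twofold difference is unlikely.

You should see two broad, probably overlapping distributions, with the longer-telomere line averaging about twice the ratio of the other. That corresponds to roughly one cycle in the telomere-minus-Alu Cq difference. Individual cells will scatter for both biological and technical reasons, but the shift should be clear across sixty cells per line and recur across the cultures.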